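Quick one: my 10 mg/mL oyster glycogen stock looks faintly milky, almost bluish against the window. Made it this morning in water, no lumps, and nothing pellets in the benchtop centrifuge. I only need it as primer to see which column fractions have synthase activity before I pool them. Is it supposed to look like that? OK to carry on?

Yes, that's how it should look, so carry on. Glycogen molecules are tens of nanometres across, large enough to scatter light even when fully dissolved. They scatter blue most strongly, hence the opalescence against the window. With no lumps and no pellet, there's no need to heat or filter it.

For screening fractions, about 1 mg/mL final is a reasonable starting point if your protocol doesn't specify a concentration. Keep it the same in every reaction, and include a blank with glycogen and column buffer to cover any scatter in an absorbance readout. A little of the column load makes a handy positive control.

Keep the stock on ice today and freeze the rest in aliquots at -20 °C, since microbes will grow in it. It will look just as milky after thawing.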